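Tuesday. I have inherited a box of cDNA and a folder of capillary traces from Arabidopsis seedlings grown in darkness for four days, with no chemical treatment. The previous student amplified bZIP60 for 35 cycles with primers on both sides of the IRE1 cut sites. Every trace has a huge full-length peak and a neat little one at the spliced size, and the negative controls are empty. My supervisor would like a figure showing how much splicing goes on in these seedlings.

My first impulse is to divide the little peak by the total. But what would this PCR give if nothing were spliced? The folder cannot tell me, since its negative controls had no unspliced template to amplify. That template can itself produce a small peak at the spliced position, probably owing to the double hairpin. It would be just as neat and repeatable as this one, and it could be my whole signal.

So the essential job is a new plate with genomic DNA, which has no spliced copies. I'll set up several replicates at roughly the unspliced input of the cDNA, keep the primers, enzyme and program identical, and load them with the seedling samples. I'll also ask for IRE1 double mutant cDNA, to cover anything arising during reverse transcription, and prepare a DTT-treated positive.

The huge peak is my second worry. If it has plateaued, I would be dividing by too little. A template dilution series will tell me whether there is any condition in which both peaks track input.

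I doubt there will be, so I'll transcribe spliced RNA in vitro, dilute it over roughly 1 to 1,000 copies to start, and treat it like the samples. From the linear part of area against copies I can read off N. My result is then N × D / m − B copies per microgram, with D for the cDNA dilution factor, m for micrograms of RNA, and B for the genomic signal converted to the same units.

Should both peaks prove linear, I can use 100 × (f − b) / (1 − b) instead. Here f is the spliced molar signal over spliced plus unspliced, and b is that ratio for genomic DNA. Any slower third peak is probably heteroduplex, and I'll give half to each form.

I'm fixing the cutoff now at the genomic mean plus three standard deviations, applied before subtraction. The mutant should land near zero after correction, and DTT should be far above the cutoff. If the seedlings fall short, my legend will say "no splicing detected above background," without claiming that IRE1 is completely off.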